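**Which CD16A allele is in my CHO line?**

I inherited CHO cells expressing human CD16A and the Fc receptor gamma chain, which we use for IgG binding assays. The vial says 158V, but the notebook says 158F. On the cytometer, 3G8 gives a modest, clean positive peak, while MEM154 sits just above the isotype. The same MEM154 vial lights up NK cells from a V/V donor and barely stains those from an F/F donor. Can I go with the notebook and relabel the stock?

**Best answer**

Don't relabel yet, because a V line could give exactly that picture. In NK-92 transfectants, CD16A-158V can be readily visible with 3G8 and barely visible with MEM154. The likely reason is that those cells display something like ten to a hundred times less receptor than primary NK cells. Your donors show that the vial works on cells rich in CD16, which leaves open whether it could detect V on your CHO cells.

Here is how to settle it.

1. Quantify surface expression as the geometric mean with 3G8 divided by the geometric mean with its isotype. Compare this with your donor value to get a feel for the gap. It is only a rough gauge, as 3G8 binds V a little better than F.
2. Get the sequence, which is the step that decides the matter. A verified construct sequence can serve, but with conflicting records you should go to the cells. Extract RNA, treat it with DNase, make cDNA, and amplify and sequence the region covering residues 48 and 158. Residue 158 is 176 in precursor numbering.
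3. Process untransfected CHO in parallel, and include a reaction lacking reverse transcriptase to reveal amplification from construct DNA.
4. If both plasmids might have gone in, deep sequence the amplicon. The two variants need not be equally represented.
5. If you want staining as backup, run sequence-verified V and F CHO transfectants beside yours, grown the same way and with comparable 3G8 signals. Trust MEM154, or its ratio to 3G8, only if that pair separates on repeated runs.
6. Meanwhile, mark the stock "CD16A-positive by 3G8; residue 158 undetermined."

The evidence comes from one laboratory's NK-92 work, and density was not directly tested as the cause. A bright CHO line might type well, and step 5 will tell you. If the sequence says V, your faint peak is no reason to doubt it.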